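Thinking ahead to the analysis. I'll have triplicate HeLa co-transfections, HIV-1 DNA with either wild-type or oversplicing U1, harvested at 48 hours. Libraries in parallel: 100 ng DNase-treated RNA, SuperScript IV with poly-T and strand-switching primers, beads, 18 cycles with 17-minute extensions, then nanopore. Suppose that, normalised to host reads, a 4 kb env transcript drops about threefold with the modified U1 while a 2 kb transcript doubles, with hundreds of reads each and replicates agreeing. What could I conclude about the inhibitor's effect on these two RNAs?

Your reverse transcription, beads, PCR and nanopore loading all select by length as well as doing their intended jobs, probably favouring the 2 kb RNA overall. But you are comparing each transcript with itself across conditions, so a shared bias cancels. Faking this result would take a roughly sixfold shift in relative recovery that consistently followed the modified U1. That is implausible with parallel libraries, 18 cycles and such generous extensions.

The poly-T primer can also prime within A-rich HIV sequence, including any plasmid fragments surviving DNase. Those products should contribute little if your assignments require the diagnostic splice junctions, which plasmid DNA lacks.

Transfection could deliver different amounts of HIV DNA or disturb the host reads used for normalisation. Either would scale both transcripts together, so it might nudge the fold changes but couldn't send them in opposite directions.

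You could conclude that the modified U1 lowers this env RNA about threefold and roughly doubles the 2 kb RNA, relative to host RNA at 48 hours. That sixfold shift is what oversplicing predicts. These are steady-state abundances, so they don't separate splicing from stability or show one-for-one conversion, but the changes themselves should be real.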